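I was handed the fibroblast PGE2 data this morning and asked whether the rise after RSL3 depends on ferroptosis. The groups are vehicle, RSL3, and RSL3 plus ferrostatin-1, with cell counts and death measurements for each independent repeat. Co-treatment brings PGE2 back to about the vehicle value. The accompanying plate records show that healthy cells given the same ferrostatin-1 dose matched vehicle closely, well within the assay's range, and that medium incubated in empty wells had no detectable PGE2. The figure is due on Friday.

Is vehicle a fair reference for the rescued wells? It would not be if ferrostatin-1 lowered the prostaglandin output of healthy cells, as it can in some fibroblasts. A general reduction could then cancel an induced increase, and I would mistake the coincidence for rescue.

The plate records answer that. At this dose, in these cells, the inhibitor leaves resting PGE2 where it was. The readings are well inside the range, so the agreement is not two samples sitting on the assay floor. Basal suppression is negligible, and I can use vehicle as the baseline. The medium also brings no measurable PGE2 with it, so the rise cannot be a supply that dying cells left uneaten. I have no reason to ask for a new experiment, and I will do the standard analysis.

First, I will check the standard curves and dilution factors, and average the technical wells so that each repeat contributes one value per group.

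Next, I will look over the counts and death measurements to confirm that seeding was even, that RSL3 killed cells, and that ferrostatin-1 protected them.

Then I will log-transform the concentrations and fit an ANOVA with treatment as the factor and repeat as a block. I want RSL3 against vehicle for the increase, co-treatment against RSL3 for the rescue, and co-treatment against vehicle for whatever remains. I will convert these back to fold changes with confidence intervals.

Finally, I will plot absolute concentrations with every repeat visible, and mention the plate checks in the legend.

If the intervals bear out the pattern, I will write that RSL3 causes net PGE2 release and ferrostatin-1 prevents it, supporting ferroptosis dependence. I will not say that death itself is required, because the drug blocks peroxidation too. A second inducer and FSP1 overexpression would be useful corroboration later, but Friday's figure can go ahead.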